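A soil bacterium that fails to help penicillin stop a resistant lawn is easily dismissed as making no inhibitor of the resistance enzyme. But the customary dose suits strong producers. Weak ones may show only with tenfold more penicillin, probably because partly inhibited enzyme copes with less.

Embryonic neurons can be misjudged too. Stripes of a guidance protein, coated at a dose that repels one population, leave another evenly scattered, although those cells gather on stripes five times stronger. In both assays, a dose fitted to one responder conceals another.

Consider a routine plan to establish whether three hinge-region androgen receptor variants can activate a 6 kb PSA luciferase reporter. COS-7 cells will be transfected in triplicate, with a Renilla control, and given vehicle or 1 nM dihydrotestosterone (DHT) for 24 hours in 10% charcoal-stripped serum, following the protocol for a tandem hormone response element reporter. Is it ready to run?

Again, one inherited concentration judges a new target whose threshold may be higher. The tandem reporter resembles the strong producer or the readily repelled neurons, and PSA may be the overlooked responder. Working variants could all be declared unable to activate it.

Despite DHT's tight binding, PSA can be nearly silent at 1 nM, where tandem elements respond well, and strongly induced at 10 nM. Not every laboratory finds this, so calibrate before proceeding. Test wild-type receptor on both reporters from 0.1 to 100 nM, adding points at 2, 3 and 5 nM, and compare the variants at doses that clearly induce PSA.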